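Dear student,

Stripe assays are meant to reveal which neurons respond to a guidance protein. Yet at a coating that drives one cell type away, another spreads evenly, probably receiving too little signal to stop. With fivefold more protein, it collects on the stripes.

Physiologists, similarly, push fluid through rat lymph vessels to inhibit their contractions. Modest gradients work in short segments but seldom in healthy long ones, probably because resistance reduces shear. In both cases, an underpowered stimulus mimics an inability to respond.

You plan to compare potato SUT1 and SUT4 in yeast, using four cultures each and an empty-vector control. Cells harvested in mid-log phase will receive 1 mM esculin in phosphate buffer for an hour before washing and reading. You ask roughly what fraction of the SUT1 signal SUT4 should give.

You too are applying the easier subject's stimulus to both, which can erase the lesser response. Esculin is your coating, and low-affinity SUT4 your evenly spread neurons. The fraction could look like zero, suggesting a dead protein.

At 1 mM, working SUT4 can vanish into empty-vector background, probably because it binds so little. Laboratories disagree, so see for yourself by running 1 and 8 mM together at pH 5, with empty vector at both. Expect both transporters to clear background at 8 mM. Confirm specificity with 20 mM sucrose, which should lower SUT4 uptake by nearly half, against about a tenth for glucose or sorbitol.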